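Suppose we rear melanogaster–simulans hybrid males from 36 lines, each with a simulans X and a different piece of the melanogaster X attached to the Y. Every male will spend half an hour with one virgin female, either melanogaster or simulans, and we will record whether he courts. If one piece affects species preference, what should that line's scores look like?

Expect them to resemble the rest, with melanogaster courtship near zero. A score rises only when a male actually courts, and these hybrids can shift their preference while still rejecting melanogaster females. Shifted and unshifted lines then both score zero.

Detection therefore needs a female that some will accept. If a pilot shows almost no courtship of melanogaster but some of F1 hybrid females, screen with F1 and simulans females. Because carriers court less overall than duplication-free males, calculate within each line: fraction courting F1 minus fraction courting simulans. Follow up positive differences that survive correction for multiple tests.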